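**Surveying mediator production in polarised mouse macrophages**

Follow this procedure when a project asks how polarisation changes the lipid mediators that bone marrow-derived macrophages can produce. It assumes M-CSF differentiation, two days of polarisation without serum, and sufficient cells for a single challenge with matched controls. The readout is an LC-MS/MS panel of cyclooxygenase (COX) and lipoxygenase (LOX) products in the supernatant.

1. Challenge the cells with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C, in 1.5 mL PBS with 1 mM calcium chloride per six-well culture. This favours strong formation of COX and 5-, 12- and 15-LOX products. The conventional alternative, 2.5 µM A23187 for 15 minutes, can yield so much less that minor species are missed.
2. Run parallel wells of every phenotype with 1% uninoculated broth to set the baseline. Incubate the stimulus without cells to reveal signals it contributes itself.
3. Hold stimulus batch and mouse sex constant, because either can shift yields independently of phenotype.
4. Mix each supernatant with 3 mL ice-cold methanol and deuterated standards to halt reactions and track recovery. Allow over 2 hours at −20 °C, followed by centrifugation, acidification and C18 extraction.
5. Confirm induction by dividing each class's protein-normalised amount by its baseline, and measure viability. This default has modest support and has not held in all laboratories. Where ratios stay near one or cells die, try a range of doses and times before committing further samples.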